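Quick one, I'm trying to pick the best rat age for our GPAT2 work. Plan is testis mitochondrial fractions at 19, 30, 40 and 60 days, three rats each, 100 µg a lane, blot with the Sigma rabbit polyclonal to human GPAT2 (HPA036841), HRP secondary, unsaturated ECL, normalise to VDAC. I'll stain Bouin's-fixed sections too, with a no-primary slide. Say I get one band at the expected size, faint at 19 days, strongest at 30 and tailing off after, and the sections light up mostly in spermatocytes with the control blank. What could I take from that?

Let's start with what the antibody sees. GPAT1 is also mitochondrial and is close enough in size to hide in the same band, and our no-primary slide only tests the detection reagents. Could we be following the wrong isoform? The two proteins share only modest sequence identity, and GPAT1 is prominent in liver and fat, whereas GPAT2 is especially abundant in testis. To move our peak, GPAT1 would have to bind well, supply much of the signal and itself rise and fall with age. With staining concentrated in spermatocytes, where we expect GPAT2, that is unlikely. A lane of liver mitochondria would be a cheap check.

Now let's look at what else changes with age. At 19 days, pachytene spermatocytes are only starting to appear. By 30 days they are abundant, and afterwards spermatids make up more and more of the tissue. So we are comparing mitochondria from different mixtures of cells, and the later decline could simply be dilution, with each spermatocyte holding as much GPAT2 as before. That limits what we can say about regulation, but for choosing the richest material, the mixture is exactly what we want to measure.

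That changing mixture also means VDAC need not be constant, because its isoforms differ between testicular cell types. To invent this peak, though, VDAC would have to dip substantially at 30 days and then recover. We are loading equal protein, so if the raw GPAT2 band is itself strongest at 30 days, the denominator has not created the pattern.

We can reasonably conclude that GPAT2 is mainly in spermatocytes and is most abundant per unit of mitochondrial protein at 30 days, among the ages tested. The blot and sections fit the first wave of spermatogenesis well, so we should use rats of about 30 days, remembering that the exact peak could lie some days either side.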